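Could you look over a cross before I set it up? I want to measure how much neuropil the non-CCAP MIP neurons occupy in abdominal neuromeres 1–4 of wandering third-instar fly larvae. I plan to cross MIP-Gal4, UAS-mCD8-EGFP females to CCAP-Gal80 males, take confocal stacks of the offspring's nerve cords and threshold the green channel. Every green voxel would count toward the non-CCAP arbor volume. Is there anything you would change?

Change the males to Burs-Gal80 or Pburs-Gal80. With your driver and at your stage, CCAP-Gal80 leaves some EGFP in the CCAP neurons of exactly the neuromeres you want to measure, so your threshold could count their membranes as non-CCAP arbor. Those cells also express bursicon, and either bursicon line suppresses the reporter in them. Here is how I would proceed.

1. Cross your females to Burs-Gal80 males, and set up a parallel cross with no Gal80.
2. Dissect wandering larvae from both, stain with anti-EGFP and anti-MIP, and image them at the same settings.
3. Locate the CCAP neurons in neuromeres 1–4. They should carry both signals in the control, but only MIP with Burs-Gal80. Make sure your target neurons are still green.
4. Limit your claim to those segments. The CCAP/MIP neurons in neuromeres 8–9 lack bursicon, so don't count on losing their label, and mask any processes you can trace from them.

Once the staining meets these criteria, take your volume measurements from the Burs-Gal80 larvae.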